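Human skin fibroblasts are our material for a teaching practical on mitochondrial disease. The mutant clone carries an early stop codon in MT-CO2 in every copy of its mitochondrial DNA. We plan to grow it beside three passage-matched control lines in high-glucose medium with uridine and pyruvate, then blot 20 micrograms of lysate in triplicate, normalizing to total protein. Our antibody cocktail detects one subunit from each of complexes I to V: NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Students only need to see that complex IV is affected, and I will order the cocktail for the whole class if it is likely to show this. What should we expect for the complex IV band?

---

MT-CO2 is encoded by mitochondrial DNA and is itself the complex IV subunit that this cocktail detects. An early stop codon in every copy prevents synthesis of the full-length protein, and any short fragment is likely to be degraded. Even a stable fragment would not run at the normal position, around 22 kilodaltons. The result therefore does not depend on one missing subunit destabilizing another.

The cells will divide many times before the practical, and mitochondrial genotypes can shift during expansion. Such a shift needs a mixture of genomes, however, and this clone has no wild-type copies to enrich. A new revertant would be rare and have limited advantage, since glucose supplies ATP through glycolysis, pyruvate supports NAD+ regeneration, and uridine bypasses the respiration-dependent step in pyrimidine synthesis. Recovery of the band during culture is very unlikely.

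The cells might also compensate by making more mitochondria or more mitochondrial transcripts. Every additional MT-CO2 transcript would still carry the stop, and occasional ribosomal readthrough should yield only traces of protein. Compensation could strengthen the nuclear-encoded SDHB, UQCRC2 or ATP5A bands, but it would not fill the gap, and normalization to total protein does not rely on those bands staying constant.

Prolonged loss of complex IV can reduce complex I abundance, so NDUFB8 may also weaken. That would complicate a claim that the defect is confined to complex IV, but the students only need to see that complex IV is affected. NDUFB8 runs nearby, at about 18 kilodaltons, and the three control lines should make the two positions easy to distinguish. Twenty micrograms of fibroblast lysate is ordinarily enough to show both.

The complex IV band should be absent or barely detectable in all three mutant replicates and clearly present in the controls, with the complex II, III and V bands largely preserved. This outcome is very likely, so the cocktail can be ordered and the practical run as planned.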